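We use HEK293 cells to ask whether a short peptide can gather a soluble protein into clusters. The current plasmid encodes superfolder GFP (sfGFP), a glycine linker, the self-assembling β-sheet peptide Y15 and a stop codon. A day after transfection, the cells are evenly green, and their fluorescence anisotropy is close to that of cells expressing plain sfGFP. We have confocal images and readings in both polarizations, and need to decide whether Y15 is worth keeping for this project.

Rebuild the fusion before rejecting the peptide. Y15 can assemble poorly at a protein's extreme C-terminus, so this plasmid is an unfair test.

1. **Move the tag.** Use start, Y15, short glycine linker, sfGFP, stop. If the N-terminus must stay free, use start, sfGFP, linker, Y15, HA epitope, stop. Keep HA even if you never blot for it, because it can decide whether assembly occurs.
2. **Compare both layouts with the original at matched expression.** Evidence for the placement rule is thin, its mechanism is unknown, and other tails may not work.
3. **Keep all fifteen residues.** Thirteen need high expression to give puncta, and shorter tags stay diffuse.
4. **Keep a cargo that associates with itself if you need puncta.** The weak dimerization of sfGFP probably cross-links fibrils, whereas a monomeric fusion can cluster invisibly. Tetrameric Azami-Green gives robust granules. Add a nuclear export signal if you want sfGFP granules in the cytosol, since they are mostly nuclear.
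5. **Include untagged sfGFP and a tag with a central proline substitution.** The first sets the baseline, and the second disrupts the β-strand.
6. **Calculate anisotropy.** Subtract untransfected-cell background from each channel, then use r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥). Here I∥ and I⊥ are the parallel and perpendicular intensities, and G corrects detector bias. Expect a working fusion to roughly halve r as neighboring fluorophores exchange energy.
7. **Read the images alongside r.** Diffuse signal with low r suggests clusters too small to resolve. Diffuse signal with unchanged r suggests failed assembly, so recheck tag position and expression.
8. **Pellet a lysate for independent confirmation.** Expect roughly half or more of a working sfGFP fusion to sediment, with controls largely soluble.

The assemblies are solid-like, so do not use them as reversible reporters or models of liquid condensates.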